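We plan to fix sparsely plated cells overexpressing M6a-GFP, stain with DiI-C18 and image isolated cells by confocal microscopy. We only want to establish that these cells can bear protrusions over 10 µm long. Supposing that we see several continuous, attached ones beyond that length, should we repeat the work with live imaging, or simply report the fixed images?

Most people would worry about tracing a neighbour's protrusions, but your isolated cells take care of that.

What caught my eye was one stain being trusted to reveal every kind of protrusion. A label that works on familiar structures can leave unfamiliar ones dark. Indeed, DiI can fill M6a's thin tubules poorly, and fixation can shorten or remove them. A comparison of counts or lengths would call for tracing the tag against a tagged membrane control, with a live check.

Those errors only subtract, however, and you are asking whether long protrusions exist. One traced continuously for more than 10 µm is at least that long, whatever lies unseen beyond it. Report the fixed DiI images as showing exactly that, with no repeat.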